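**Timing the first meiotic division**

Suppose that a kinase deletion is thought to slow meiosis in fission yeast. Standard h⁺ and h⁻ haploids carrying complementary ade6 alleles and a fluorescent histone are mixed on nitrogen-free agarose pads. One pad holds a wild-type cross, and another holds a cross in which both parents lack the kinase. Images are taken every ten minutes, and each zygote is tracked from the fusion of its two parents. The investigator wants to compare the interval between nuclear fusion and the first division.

The ordinary comparison of single-cell intervals is appropriate. Strain construction becomes a concern when established h⁺/h⁻ diploids are propagated, starved and measured in bulk. Such populations include cells that express only one mating type or go on to mate, and a DNA histogram confuses them with arrested or replicated cells. Nonswitching parents with separately marked mat1 alleles are the remedy in that setting.

In these movies, however, every record begins with an observed fusion. That event shows that a P cell and an M cell both contributed, and no period of diploid growth follows in which the population could become mixed. The existing strains will serve.

For each zygote, subtract the time of nuclear fusion from the time at which the nucleus first divides. Retain zygotes that have not divided when filming ends as censored observations, since dropping them would make a slow mutant look faster. Plot the undivided fraction against time since nuclear fusion, and compare genotypes across independent crosses. Keep temperature and illumination the same, because both can affect timing.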